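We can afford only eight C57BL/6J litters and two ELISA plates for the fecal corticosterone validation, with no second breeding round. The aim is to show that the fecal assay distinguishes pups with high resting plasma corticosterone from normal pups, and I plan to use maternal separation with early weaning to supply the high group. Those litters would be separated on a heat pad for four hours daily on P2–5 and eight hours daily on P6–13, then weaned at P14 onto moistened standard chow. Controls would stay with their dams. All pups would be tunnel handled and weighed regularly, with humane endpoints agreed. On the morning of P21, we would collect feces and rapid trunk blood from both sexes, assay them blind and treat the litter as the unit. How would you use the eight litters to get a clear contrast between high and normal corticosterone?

Your samples come seven days after weaning and eight days after the last separation, while plasma corticosterone turns over in tens of minutes and feces reflect roughly the preceding several hours. The pups would therefore need to be still oversecreting at P21. Weaning at P14 will probably raise corticosterone for a day or two, but a week is long enough to adapt, and any lasting effect may appear in stress responses more than in resting levels. I think there is a substantial risk that your high group will not be high.

With four litters per arm, you would need a difference of nearly two and a half standard deviations between litter means for a good chance of detecting it. Resting values easily vary twofold, so a modest residual rise would be lost, and you could not tell whether the assay works. Diet adds another difficulty. Pups living on chow for a week may pass considerably more feces than those still suckling, which could shift hormone per gram as much as the treatment does. Heat pads and tunnel handling address chilling and handling stress, but neither secures the contrast.

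Giving corticosterone directly is much more dependable, though the route matters. In drinking water it would deliver tens of micrograms or more daily to the gut, where even a small unabsorbed fraction could swamp the nanograms you measure. A single injection would give a spike that plasma and feces register at different times. Slow subcutaneous release avoids both problems.

I would drop the separation, leave all eight litters with their dams, and randomize littermates to a slow-release corticosterone implant or placebo at about P18, with approval amended accordingly. Take one male and one female per treatment from each litter where numbers allow. That gives eight paired litter comparisons and 32 pups, whose duplicates fit on one plasma plate and one fecal plate with standards. Agree the dose with your veterinarian for pups of about seven grams, aiming for a severalfold rise, since adult pellets could greatly overdose them. At P21, take blood within two or three minutes of first disturbing each cage so that controls remain at rest.

I am fairly confident this will give you a clear plasma contrast against which to judge the fecal assay.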